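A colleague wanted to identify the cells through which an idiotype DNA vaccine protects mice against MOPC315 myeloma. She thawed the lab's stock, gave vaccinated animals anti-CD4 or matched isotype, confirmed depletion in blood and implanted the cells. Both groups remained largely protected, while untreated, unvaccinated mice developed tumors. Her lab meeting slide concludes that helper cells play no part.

Stain that myeloma stock for CD4 before accepting the slide. Despite its plasma cell origin, MOPC315 reportedly expresses CD4 and grows less under anti-CD4. Her mice might therefore have lost vaccine protection while receiving an accidental tumor therapy. The size of this effect is unknown, and removal of regulatory T cells is another explanation, but her controls exclude neither.

She should use the injected clone with a viability dye, Fc blockade and an isotype, including splenocytes to show that staining works. Because expression may differ in the animal, she also needs tumor from untreated mice, with host lymphocytes gated out.

A positive result calls for a different experiment. She could isolate T cells from vaccinated donors by negative selection and give naive mice either the whole preparation or one lacking CD4 cells, with control donor cells as a baseline. Protection that disappears with the CD4 fraction would show that those cells are needed in the transfer, and the tumor would never meet depleting antibody. For now, the slide should say that their role is undetermined.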